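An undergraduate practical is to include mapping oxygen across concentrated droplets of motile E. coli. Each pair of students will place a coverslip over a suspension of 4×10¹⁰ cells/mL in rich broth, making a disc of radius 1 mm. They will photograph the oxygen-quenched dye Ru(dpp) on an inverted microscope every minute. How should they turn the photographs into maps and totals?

Have students take a bright-field picture with every dye picture, outline the dense, motionless core each time, and convert only the swimming shell. The core has run out of oxygen, yet its signal dims. Converting it would draw a false central oxygen peak and inflate the total.

Students can predict the core from the penetration length, L = √(D·c_sat/(k·n)). Take diffusivity D as 2×10⁻⁵ cm²/s, saturation c_sat as 1.5×10¹⁷ molecules/mL and uptake k as 3×10⁵ molecules per cell per second. At the class's density n, L is about 160 µm, far below the radius.

Within the shell, intensity I gives oxygen as c = (I₀/I − 1)/K, with I₀ and K set by anoxic and air-saturated standards. Values should approach zero at the core's border.

Reading the core itself would require the conversion to return zero for sealed, deoxygenated dye on these slides, both alone and with settled cells at core density. For this practical, shade the core grey, label it "inferred anoxic" and total the shell.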